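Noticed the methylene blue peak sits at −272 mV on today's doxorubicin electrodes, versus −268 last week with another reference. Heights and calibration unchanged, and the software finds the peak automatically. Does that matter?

No, a 4 mV shift is well within the normal variation between reference electrodes. Two healthy Ag/AgCl references often differ by several millivolts because of small differences in filling solution, age and junction potential. Depending on your step size, it may also be only a few data points.

Your doxorubicin measurement comes from peak height, and the software follows the peak wherever it sits. With heights and calibration unchanged, there is nothing to correct or repeat. Keep the same scan window, provided it shows baseline on both sides of the peak, and note which reference you used.

For future runs, these are the changes that would deserve a look:

1. If the peak moves by a few tens of millivolts or keeps creeping during a run, suspect the reference first. Check for bubbles, a dry or clogged frit and the correct filling solution, then refill or swap it.
2. If a large shift persists with a good reference, check the buffer pH. Methylene blue moves negative by roughly 30 mV per unit as pH rises near neutral, so fresh buffer is the easy test.
3. If the peak approaches the edge of the scan window, recentre the window, because a poor baseline fit can distort the reported height.

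Should you ever doubt a reference, stand it in KCl solution beside a trusted one of the same type and measure between them with a multimeter. Agreement within about 5 to 10 mV is fine for this work. Keeping one unused reference in its storage solution makes that a one-minute check.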